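Does a drug change only what its label says? Inhibitors of the cell-division enzyme CDK4 lower proliferation proteins, yet high doses can bring some back while growth stays arrested. They probably reach related enzymes and halt cells at another stage.

Likewise, drugs that block cellular recycling make fluorescent reporter spots accumulate, but long exposures can shift counts even in mutants that cannot recycle, possibly through other disturbances. Each readout can absorb an unadvertised effect.

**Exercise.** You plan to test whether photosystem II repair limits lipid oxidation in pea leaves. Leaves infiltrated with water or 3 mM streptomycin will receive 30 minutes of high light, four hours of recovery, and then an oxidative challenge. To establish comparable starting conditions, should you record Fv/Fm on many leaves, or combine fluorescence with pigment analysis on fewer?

**Solution.** Here too, a blocker's whole effect will be assigned to one target, although coupled processes can contribute. Streptomycin is the blocker, oxidation is the readout, and the extra contributor is zeaxanthin, an antioxidant. A surplus could shield treated leaves and make repair look less important.

Choose the second option. Streptomycin slows zeaxanthin epoxidation even when Fv/Fm matches, and the enzyme's nuclear origin doesn't prevent this. Lower doses or shorter treatments help in the opening examples, but may not here, because the slowdown may follow blocked repair itself. Measure Fv/Fm after five dark minutes just before the challenge, freeze that tissue for HPLC, and challenge companion leaves. Report any zeaxanthin difference alongside the oxidation result.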